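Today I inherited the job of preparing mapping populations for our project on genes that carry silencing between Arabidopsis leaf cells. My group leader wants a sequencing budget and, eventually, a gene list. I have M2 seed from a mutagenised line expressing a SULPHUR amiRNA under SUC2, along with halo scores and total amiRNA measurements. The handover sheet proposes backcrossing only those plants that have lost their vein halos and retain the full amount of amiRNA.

Sequencing can only find genes that survive selection, and both filters could lose the ones we want. SUC2 sends RNA into sieve elements, mainly through primary plasmodesmata, for unloading in young leaves. A plant with poor secondary plasmodesmata can thus keep its halos. Movement mutants can also have less amiRNA. I need to budget for the following work first.

1. Above all, I'll drive the amiRNA from ATML1. The epidermis has little chlorophyll, so bleaching will require passage through secondary plasmodesmata into mesophyll.
2. I'll compare several single-locus lines for pale blades with green veins. Stunting rises with dose, so I'll take one that is clearly bleached yet fertile.
3. I'll express tagged P19 from the mesophyll CA1 promoter. By trapping RNA duplexes it should reduce bleaching, while binding-defective P19 should not.
4. After mutagenising the reporter line, I'll score M2 chlorotic area over total rosette area against the parent. I expect only partial regreening, because enzymes are redundant and severe channel defects are lethal.
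5. Before discarding anything with low amiRNA, I'll compare its mesophyll/epidermis amiRNA ratio with the parent's, ideally including a hemizygous reporter as a dose control. A lower ratio points to movement. For the inherited SUC2 plants, I'll use epidermis/vasculature.
6. I'll require unchanged AGO1 loading. Ideally, target mRNA will remain parental in isolated epidermis and rise in whole leaves.
7. I'll immunoprecipitate mesophyll P19 and normalise captured amiRNA to miR159 to see whether less arrives.
8. I'll measure carboxyfluorescein passage from the upper to the lower leaf surface and count plasmodesmata between layers, since counts within layers mix both channel types.

Supported candidates go to mapping even if graft or root movement is normal. I can't promise a hit rate, and hits may affect general trafficking. The evidence favouring ATML1 is thin, so I'll cross our best candidates into both reporters to check.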